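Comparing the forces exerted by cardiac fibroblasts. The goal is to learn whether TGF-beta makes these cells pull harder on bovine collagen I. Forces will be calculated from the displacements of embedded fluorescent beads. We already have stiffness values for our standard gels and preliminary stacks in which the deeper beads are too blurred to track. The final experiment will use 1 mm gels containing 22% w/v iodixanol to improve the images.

1. Combine cells, beads and neutralized collagen without iodixanol. As little as 3% can stop fibrils from assembling until it is removed. In a premix, beads would probably drift in liquid, making calculated forces meaningless.
2. Hold at 37°C for 30–60 minutes and confirm setting by tipping the dish. Force calculations require a connected network.
3. Introduce 22% iodixanol in isotonic medium, with two or three changes over roughly an hour, to replace the water inside. Maintain that concentration during acquisition so the index stays constant.
4. Run cell-free untreated, soaked and premixed controls before collecting data, because the response of established fibrils is unknown. Assess them mechanically, since matching also reduces cloudiness. Beads in the soaked control should remain still throughout a recording.
5. Measure the mechanics of equilibrated, soaked gels. The old stiffness values may no longer apply, and any error carries into the forces.
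6. Confirm viability and spreading in both treatment groups, since unhealthy cells pull differently. Then convert displacements to forces using the new measurements.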